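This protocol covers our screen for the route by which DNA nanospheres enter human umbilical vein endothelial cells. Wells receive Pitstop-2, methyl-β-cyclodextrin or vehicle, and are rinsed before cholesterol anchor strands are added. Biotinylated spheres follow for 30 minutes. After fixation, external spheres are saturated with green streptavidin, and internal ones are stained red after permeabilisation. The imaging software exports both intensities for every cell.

Red signal arises from two successive events, attachment and entry. Pretreatment can reduce both, even with synthetic anchors, so expect green to fall along with red.

1. Titrate each drug against cell health and green signal, because stressed cells can bind poorly.
2. Keep buffers and timing identical, and check anchor loading with a fluorescent complementary strand. Cyclodextrin may disturb cholesterol anchoring.
3. Include unpermeabilised wells, where almost no red confirms saturation.
4. Subtract background and calculate S = treated green/vehicle green and I = treated red/vehicle red, since different dyes cannot be compared directly.
5. Compare I with S before naming any pathway. This matters most: I well below S suggests impaired entry, while similar decreases could reflect attachment alone.
6. Titrate spheres in vehicle wells and plot red against green, because uptake is not proportional to binding. Treated wells below this curve support an entry defect.
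7. Cross-check with click anchors, unanchored spheres and binding at 4 °C to expose effects on attachment.

Evidence for the binding loss is limited and its cause unknown. These controls are reasoned but not all validated, so measure green in every run.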